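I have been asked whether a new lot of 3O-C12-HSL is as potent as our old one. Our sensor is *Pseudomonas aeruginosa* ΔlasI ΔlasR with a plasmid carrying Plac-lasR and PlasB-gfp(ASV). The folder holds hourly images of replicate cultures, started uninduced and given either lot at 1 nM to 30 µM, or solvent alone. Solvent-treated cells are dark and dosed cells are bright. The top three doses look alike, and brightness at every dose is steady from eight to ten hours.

I should keep this strain and compare the lots with ordinary dose-response fits to the images I already have.

A host with this genotype can be troublesome when the plasmid's lac promoter supplies too little LasR. Cells then stay dark however much signal they receive, which is why ΔlasI with chromosomal lasR intact is the default until complementation has been shown. Experience with lac promoters varies among labs, so each host and plasmid pair needs a check with and without signal. My folder contains that check. These cells have no chromosomal lasR and still light up when dosed, so the plasmid is supplying a working receptor.

I can proceed as usual.

1. I will take nine hours as the endpoint for both lots. GFP(ASV) can have a half-life of around six hours in this species, which makes early readings misleading, but both low and high doses have settled by then.
2. I will outline the cells, subtract image background and calculate mean intensity for each culture. I will also score the fraction ON against one threshold set from the solvent controls.
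3. I will estimate growth at each dose from the image series, since slower division leaves more GFP in each cell.
4. I will fit F(c) = B + A·cⁿ/(Kⁿ + cⁿ) for each lot, where c is concentration, B is baseline, A is amplitude, K is the midpoint and n is steepness. A series ending at 1 µM might have missed saturation, but ours reaches a plateau.
5. I will report K for the new lot divided by K for the old, with a confidence interval based on independent cultures.

A ratio above one means that more of the new material is needed for the same response. If the interval lies within our acceptance limits and the plateaus agree, we can switch lots.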